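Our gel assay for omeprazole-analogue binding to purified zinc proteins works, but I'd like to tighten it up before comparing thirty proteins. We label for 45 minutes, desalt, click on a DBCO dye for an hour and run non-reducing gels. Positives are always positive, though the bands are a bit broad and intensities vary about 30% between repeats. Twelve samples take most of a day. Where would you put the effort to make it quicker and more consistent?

I'd put the effort into stopping disulfide exchange. Free cysteines can shuffle omeprazole-type adducts during labelling, which a later quench can't undo. Add N-ethylmaleimide (NEM) with the probe, since zinc-bound cysteines largely resist it and should still label. Protection may vary, biasing comparisons, so try 0, 1 and 10 mM on several proteins, labelling for 5 and 15 minutes. Keep the mildest condition giving strong, sharp bands, and recheck negatives without NEM. Quench with 20 mM NEM for 10 minutes near pH 7, include it in the sample buffer, and don't heat.

For speed, use a multichannel pipette and a 96-well desalting plate, then run 26-well precast gels. Try 15, 30 and 60 minute clicks on one strong and one weak binder, and keep the shortest that plateaus.

Normalise fluorescence to Coomassie in each lane, then to a reference protein labelled alongside each batch. Before starting all thirty, compare three independent reactions with one reaction loaded three times. If both scatter equally, work on loading and imaging rather than the chemistry.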